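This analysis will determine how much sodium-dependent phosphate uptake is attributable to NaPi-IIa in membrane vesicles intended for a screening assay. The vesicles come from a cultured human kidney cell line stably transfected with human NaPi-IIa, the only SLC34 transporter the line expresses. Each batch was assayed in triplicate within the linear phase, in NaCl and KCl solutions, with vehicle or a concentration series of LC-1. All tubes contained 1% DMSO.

LC-1-sensitive uptake will be assigned to NaPi-IIa. That assignment gives an overestimate when membranes also contain active NaPi-IIb or NaPi-IIc, as those from human kidney cortex do, because LC-1 inhibits all three. Such material calls for a selective inhibitor in parallel. This line expresses neither of the other two, so LC-1 alone answers the question.

The analysis will proceed as follows.

1. Triplicates will be averaged, and uptake in KCl will be deducted from the matching uptake in NaCl.
2. Sodium-dependent uptake will be plotted against LC-1 concentration. The vehicle value will be designated V, and the value at the plateau will be designated P.
3. The NaPi-IIa percentage will be computed for each batch as 100 × (V − P)/V. If inhibition has not leveled off at the highest soluble concentration, the value will be reported as a lower bound.
4. The mean and standard deviation will be reported across independent batches.

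Residual sodium-dependent uptake will be described as host cell background, without assigning it to a particular transporter.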